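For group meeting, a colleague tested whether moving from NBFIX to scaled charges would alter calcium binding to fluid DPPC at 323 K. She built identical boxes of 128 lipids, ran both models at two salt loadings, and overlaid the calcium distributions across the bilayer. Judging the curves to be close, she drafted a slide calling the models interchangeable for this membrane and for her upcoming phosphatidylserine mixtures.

The overlay does not support that claim. Calcium can linger among the headgroups with its water shell intact, so NBFIX can sharply reduce binding while barely changing the distribution. She should replot the runs as the mean number of distinct ions within 0.325 nm of any phosphate or carbonyl oxygen, divided by 128, against each run's measured bulk concentration. NBFIX will probably lie much lower. The phosphatidylserine mixtures need their own comparison, with carboxylate oxygens included, because NBFIX does not necessarily bind less there.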